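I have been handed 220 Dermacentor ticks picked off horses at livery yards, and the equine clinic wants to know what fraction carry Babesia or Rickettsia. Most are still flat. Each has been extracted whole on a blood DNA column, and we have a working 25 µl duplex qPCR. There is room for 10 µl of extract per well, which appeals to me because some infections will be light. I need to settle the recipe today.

I should load 2 µl, in duplicate. Ticks taken off hosts can inhibit qPCR even when flat and column-purified. Some extracts lose a target completely while others give normal Cq values, so at 10 µl I could mistake failures for uninfected ticks. The evidence comes from Ixodes and differs between labs, so I must check it here. I will spike both targets into reactions with 40–50 negative extracts covering all feeding stages, at 2, 5 and 10 µl, beside a spike-only control. I will count failures for each target and accept only a volume with none.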